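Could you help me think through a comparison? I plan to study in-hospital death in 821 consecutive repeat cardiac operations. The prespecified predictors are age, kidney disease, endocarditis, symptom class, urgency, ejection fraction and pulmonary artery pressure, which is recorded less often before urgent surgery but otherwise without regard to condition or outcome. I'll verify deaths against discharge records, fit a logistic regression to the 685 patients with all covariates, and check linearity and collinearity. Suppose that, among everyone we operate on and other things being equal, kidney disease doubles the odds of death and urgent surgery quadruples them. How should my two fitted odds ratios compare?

The detail that matters is why pulmonary artery pressure goes missing. You will drop 136 patients, about 17%, and disproportionately urgent ones, so the remaining 685 will be a somewhat lower-risk group. Could that distort the odds ratios? It could if, among patients with the same predictor values, having a complete record were related to dying. Here recording depends only on urgency, which is already in your model. The urgent patients you keep are representative of urgent patients generally, and the same holds for elective ones, so the relationship between the predictors and death is preserved.

Your fitted odds ratios should therefore be about 2 for kidney disease and about 4 for urgent surgery, with urgency's roughly twice as large. That corresponds to coefficients near 0.69 and 1.39. The confidence intervals will be somewhat wider than with all 821 patients, particularly for urgency, and sampling variation will keep the estimates from landing exactly on those values. The complete-case regression is sound as planned.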